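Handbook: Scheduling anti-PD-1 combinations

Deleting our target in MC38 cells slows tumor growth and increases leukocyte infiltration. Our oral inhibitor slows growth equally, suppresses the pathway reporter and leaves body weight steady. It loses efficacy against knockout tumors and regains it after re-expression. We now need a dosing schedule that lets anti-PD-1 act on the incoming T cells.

1. Before scheduling, count CD45+ cells per milligram and their subsets around treatment day five. Oral drugs also reach leukocytes and can reduce infiltration despite passing all these controls.
2. Compare drug with vehicle, and knockout with wild type, in normal and Rag2-deficient mice. Benefit that persists without T and B cells does not require adaptive immunity.
3. Schedule the combination only if immune dependence and direction of infiltration both match. Otherwise, evaluate another compound, because the expected influx may never come.

Evidence for such reversals is limited and varies between laboratories, so check your own model.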